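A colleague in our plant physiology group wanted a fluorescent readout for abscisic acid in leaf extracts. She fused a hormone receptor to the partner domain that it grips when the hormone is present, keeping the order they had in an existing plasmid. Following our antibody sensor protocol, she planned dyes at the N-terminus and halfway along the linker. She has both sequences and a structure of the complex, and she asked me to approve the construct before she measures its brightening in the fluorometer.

I would change the layout first. Count each domain's tryptophans, check their accessibility in the structure, and put the richer domain directly after a single N-terminal dye. Tryptophan quenches through close contact, so the plasmid's order may waste the best quenchers. Leave the linker unlabelled. Although two dyes help some antibody sensors, here they may quench each other with or without hormone, and quenching that survives binding can shrink the response. This guidance rests on one other domain pair, so she should compare fold brightening in both orders if she can.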